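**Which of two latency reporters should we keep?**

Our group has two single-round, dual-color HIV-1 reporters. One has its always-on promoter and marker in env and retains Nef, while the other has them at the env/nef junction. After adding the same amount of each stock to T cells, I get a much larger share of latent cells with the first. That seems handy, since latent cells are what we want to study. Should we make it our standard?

**Best answer**

A cell scores as latent whenever its reporter makes too little Tat or Rev, whatever the reason. Your env cassette lies between their coding exons and can deplete both, so choose the downstream version despite losing Nef.

Higher inocula also lower the latent fraction. Titrate both stocks, plot double-positive cells as a fraction of all marked cells against total infection, and compare Deming regressions over the shared range.

Not every lab sees the placement effect. Check yours by supplying Tat in trans, which should activate many silent cells if Tat is lacking.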